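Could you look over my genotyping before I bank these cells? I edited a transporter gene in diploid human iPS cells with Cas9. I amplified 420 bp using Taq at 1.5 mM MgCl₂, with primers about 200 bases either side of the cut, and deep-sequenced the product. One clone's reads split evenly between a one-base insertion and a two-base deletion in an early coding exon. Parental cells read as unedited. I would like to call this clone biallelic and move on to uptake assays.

Your call is sound. Small indels cause trouble when the genotype depends on a wild-type-specific primer sitting over the cut. Taq can extend that primer on mutant alleles at 1.5 mM MgCl₂, creating a false wild-type band. Such assays need hotter annealing and lower magnesium checked on known mutants, as results vary among labs.

Your primers sit about 200 bases from the edit and are meant to amplify every allele. The sequence supplies the genotype, so there is no mismatch to discriminate and no reason to titrate anything. I would proceed as usual.

1. Review read quality and alignments against the parental sample.
2. Record the clone as a compound heterozygote. Two equally represented frameshifts account for both copies in a diploid line.
3. Expand and bank it at low passage, with your routine karyotype and mycoplasma checks.
4. Confirm loss of the transporter protein, since a frameshift does not always abolish it.
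5. Run the uptake assays against parental cells, adding an independent edited clone if you have one.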